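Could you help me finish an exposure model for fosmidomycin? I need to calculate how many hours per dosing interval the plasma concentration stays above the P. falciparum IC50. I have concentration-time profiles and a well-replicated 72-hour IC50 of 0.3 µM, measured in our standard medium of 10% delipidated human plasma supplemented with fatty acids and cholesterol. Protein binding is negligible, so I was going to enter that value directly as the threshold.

Settle the threshold first, because 0.3 µM probably overstates potency in whole plasma and would inflate your hours of coverage. Drug-treated parasites salvage a plasma lipid, most likely geranylgeraniol, to keep prenylating proteins. A binding correction misses this entirely.

For now, run the model at both 0.3 and 0.9 µM. During simple exponential decline, a threshold R times higher removes half-life × log2(R) from the time above it, or about 1.6 half-lives for a threefold change.

That factor is thinly supported, so measure your own. Assay whole and delipidated portions of each donor's plasma side by side at 10%. Dialyze the extracted portion, and supply its medium with 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Use twofold dilutions extending sixteenfold either side of 0.9 and 0.3 µM, respectively. Take R as the geometric mean of the donors' whole-to-delipidated ratios, and model with the whole-plasma values and their spread.

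Do not present delipidated plasma or lipid-rich albumin as a zero-salvage scenario, since both leave some supply. Also state that 10% plasma may not represent blood, and that an effect on patient treatment is unestablished.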